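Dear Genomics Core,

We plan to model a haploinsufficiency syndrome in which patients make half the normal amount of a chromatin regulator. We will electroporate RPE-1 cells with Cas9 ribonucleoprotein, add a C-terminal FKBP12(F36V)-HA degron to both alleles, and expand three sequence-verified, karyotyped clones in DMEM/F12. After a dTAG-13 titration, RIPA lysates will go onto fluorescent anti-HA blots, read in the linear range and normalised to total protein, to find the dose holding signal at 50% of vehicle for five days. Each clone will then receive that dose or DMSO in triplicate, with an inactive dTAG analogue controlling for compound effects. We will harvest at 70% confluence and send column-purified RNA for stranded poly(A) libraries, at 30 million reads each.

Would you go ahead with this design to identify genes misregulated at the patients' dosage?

Let's write down what the 50% is a percentage of. Patients have half the amount found in normal cells. Our titration finds half the amount found in vehicle-treated cells carrying the degron on both alleles. Those targets agree only if tagging leaves the protein's abundance unchanged.

We cannot safely assume that. A C-terminal FKBP12(F36V)-HA fusion can alter protein stability or expression without any dTAG present. As a rough illustration, if the tagged clones start at 60% of normal, our chosen dose takes them to 30%. We would then compare a nearly haploinsufficient baseline with a much deeper depletion, missing genes that had already responded and collecting others that never change in patients. Anti-HA blots cannot reveal this, however linear they are, because the untagged protein is invisible to them. Sequencing and karyotyping do not measure abundance, and all three clones could share the same shift.

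Other concerns carry less weight. Partial degradation can drift, but the titration explicitly seeks a dose that holds for five days. The inactive analogue reasonably covers compound effects, and comparing each clone with itself removes much of the clonal variation. RIPA can leave tightly bound chromatin protein behind, although nothing stated tells us that this regulator resists extraction. Harvesting at 70% confluence limits contact inhibition, and 30 million stranded poly(A) reads should detect moderate changes in reasonably expressed genes. None of these features, however, connects our baseline to normal dosage.

I would make one change before sequencing: calibrate against unedited parental RPE-1 cells, blotting them beside each clone with an antibody to the native protein whose epitope lies away from the tag. We then use clones whose untreated level is close to parental and choose the dose giving half the parental amount, revisiting the tag if none qualifies. I cannot say whether this particular fusion shifts abundance, but I am confident that the present design would miss such a shift and risks profiling the wrong dosage.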